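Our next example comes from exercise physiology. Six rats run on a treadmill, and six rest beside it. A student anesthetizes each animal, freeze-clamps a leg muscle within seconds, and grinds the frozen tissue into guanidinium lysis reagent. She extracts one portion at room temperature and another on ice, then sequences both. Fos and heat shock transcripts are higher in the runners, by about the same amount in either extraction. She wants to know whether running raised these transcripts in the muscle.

Ordinarily you would compare the groups and take the counts as a picture of the tissue, and the weakness of that reading is that cells can make RNA while you prepare them. It matters when living tissue spends half an hour being digested into a suspension. Even on ice, those cells can turn on heat shock genes and a cold response, so agreement between temperatures would not reassure us. We would want 4-thiouridine in the digest and a labeled intact control.

But look at what she did first. She froze the muscle within seconds and ground it into a denaturant. By the time her portions reached different temperatures, they contained no living cells and no working polymerase. Nothing could be transcribed, and a label would have nothing to mark. She can use the ordinary analysis, so let's walk through it.

First, she checks RNA integrity and library quality, and confirms that runners and resting animals were spread across processing batches. Second, she aligns the reads and counts them by gene. Third, she checks that the two extractions from each rat agree, then sums their raw counts. They are technical replicates, and her sample size remains six per group.

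Fourth, she filters out genes with very few reads and normalizes for library size and composition. Fifth, she fits a negative binomial model in a package such as DESeq2, with exercise as the factor of interest and batch included if needed. Finally, she controls the false discovery rate, say at 5%, and reports fold changes with their uncertainty, plotting each animal so that we can see whether one rat drives the difference.

If Fos and the heat shock genes pass that test, she should conclude that running raised their transcript levels in the muscle. Those molecules were already there when the clamp closed.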